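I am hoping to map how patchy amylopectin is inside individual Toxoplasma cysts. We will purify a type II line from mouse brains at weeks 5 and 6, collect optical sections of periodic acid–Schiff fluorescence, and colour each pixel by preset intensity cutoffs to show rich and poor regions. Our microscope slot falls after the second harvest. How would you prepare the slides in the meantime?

With preset cutoffs, any dimming pushes pixels into lower classes, making rich regions look poorer. Purified brain cysts stain more dimly if fixed and stored in methanol at −20 °C, the obvious way to hold slides, even though their broad trend through infection remains. For your maps, fix for 30 minutes with 4% paraformaldehyde in phosphate-buffered saline, then let the slides wait in buffer alone at 4 °C. Don't merge pixel distributions from different fixation methods. Give both harvests this same treatment, and set your cutoffs on those slides.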